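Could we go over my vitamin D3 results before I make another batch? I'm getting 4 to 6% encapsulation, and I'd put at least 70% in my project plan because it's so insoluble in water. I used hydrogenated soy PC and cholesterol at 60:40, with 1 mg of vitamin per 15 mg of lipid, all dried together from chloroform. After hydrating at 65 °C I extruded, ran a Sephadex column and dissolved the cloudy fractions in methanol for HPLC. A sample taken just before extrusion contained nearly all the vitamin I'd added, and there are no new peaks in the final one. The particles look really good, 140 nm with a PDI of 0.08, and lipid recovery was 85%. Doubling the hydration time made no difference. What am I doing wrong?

Your technique looks fine. Most likely the problem is the hydrogenated PC, whose tightly packed saturated chains probably leave little room for the vitamin, so the extruder filters out the excess. Vitamin D3 also resembles cholesterol and competes for similar space, and you are adding about 10 mol% to a rigid membrane already containing 40% cholesterol. Being insoluble in water doesn't guarantee incorporation, because it can simply precipitate. Your pre-extrusion sample would have counted that precipitate too, and nearly empty liposomes can have an excellent size and PDI.

The other possibility is that small vitamin aggregates pass through the extruder and stay on the Sephadex. With 85% lipid recovery and no new peaks, liposome loss cannot explain it and degradation is unlikely. To locate the loss, soak the used membranes and supports in methanol and assay the extract, along with samples from just before and after the column. Also check that your cloudy fractions dissolve completely, since hydrogenated PC can be stubborn in cold methanol. Compare an aliquot dissolved in warm ethanol or isopropanol.

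For the next attempt, make four small films: your present lipids, DOPC and cholesterol at 60:40, hydrogenated PC with 10 mol% cholesterol, and egg PC or POPC without cholesterol. Use 0.3 mg of vitamin per 15 mg of lipid in each. I'd expect the fluid, unsaturated PCs to do best, and switching to DOPC may raise loading many times over even with the cholesterol left in. You can hydrate and extrude these at room temperature, which also limits conversion to previtamin D3. Protect them from light, use degassed buffer and store them cold under nitrogen. Then raise the loading in the best formulation until recovery falls.

Compare vitamin to lipid ratios before and after processing, and recheck after a week in the fridge and a brief spin, because overloaded bilayers can shed vitamin slowly. Your 70% target may be reachable with a fluid lipid and lower loading, but let these films set the figure in your plan. If you must keep your present composition, your results suggest it holds only about 0.06 mg per 15 mg, so add about that much and use more lipid to reach your dose.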